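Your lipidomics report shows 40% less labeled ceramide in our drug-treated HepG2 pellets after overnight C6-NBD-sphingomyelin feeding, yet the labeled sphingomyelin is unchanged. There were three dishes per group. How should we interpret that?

The treated cells retain less labeled ceramide, but that doesn't yet establish sphingomyelinase inhibition. Unchanged sphingomyelin is uninformative, since the medium keeps replenishing it. I'd consider three explanations:

1. More ceramide was converted or exported, both of which happen readily overnight. Measure NBD-glucosylceramide and extract the spent medium. Unchanged total products would indicate redistribution.
2. Hydrolysis or delivery to lysosomes slowed, especially if your drug is a cationic amphiphile. Try a 30 to 60 minute pulse and assay acid sphingomyelinase in lysates, with desipramine-treated cells as a positive control.
3. The treated cells were less healthy. Check viability and normalize to protein.

Three dishes from one experiment make this a lead, so repeat on three separate days, keeping the medium. Endogenous ceramide and sphingomyelin measurements would show whether native lipids follow suit.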